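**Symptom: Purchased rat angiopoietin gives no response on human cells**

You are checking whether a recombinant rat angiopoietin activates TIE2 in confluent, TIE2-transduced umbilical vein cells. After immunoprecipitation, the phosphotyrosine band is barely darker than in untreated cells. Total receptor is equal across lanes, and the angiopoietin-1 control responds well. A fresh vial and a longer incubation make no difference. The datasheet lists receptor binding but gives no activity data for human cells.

**Possible cause:** Weak agonists may phosphorylate TIE2 only in small spots at intercellular junctions. A blot pools receptor from everywhere, pulling that response toward baseline. Your control demonstrates sensitivity only to strong stimulation.

**Remedy:** Examine the junctions before blaming species specificity. Give confluent cells on coverslips a one-hour dose series beginning near 250 ng/mL. Include vehicle, angiopoietin-1 and angiopoietin-2, which gathers receptor with little activation. Fix and stain for phospho-TIE2 (Tyr992), total TIE2 and nuclei, then acquire unsaturated images under identical settings.

With the phospho display off, mark several hundred random cell contacts per condition. **Within each, divide phospho-TIE2 by total TIE2 after subtracting background from both.** Perform at least three independent experiments and treat those as your replicates.

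**Interpretation:** If the ratio is consistently above vehicle, record weak agonism localized to junctions, despite the blot. Record inactivity under these conditions only when imaging is also negative and the controls behave.

**Cautions:** Sparse cultures are unsuitable. Only a few ligands have been assessed this way, so note the cells, lot and dose, and confirm that soluble TIE2 suppresses any increase.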